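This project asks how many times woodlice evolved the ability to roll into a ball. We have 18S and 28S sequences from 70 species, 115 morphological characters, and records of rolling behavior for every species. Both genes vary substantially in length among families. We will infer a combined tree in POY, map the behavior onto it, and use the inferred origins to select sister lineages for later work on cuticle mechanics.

The count depends on whether the genes can contradict similarities in body form. If whole fragments enter unaligned, POY can fit their alignment to morphology even at equal costs, potentially uniting unrelated rollers and understating the origins.

We will therefore first align both genes against secondary-structure models, checking stems for compensatory changes. Columns reliable across all species will be held fixed as prealigned data, with gaps as a fifth state. Only ambiguous regions will be optimized, each separately, with variable stem tips joined to their loops. Non-homologous helices will occupy different fragments. Helix presence will count as one character, and nucleotides of helices without counterparts will be omitted.

The combined search will use equal costs and a morphological weight of one, and we will report Bremer support. We will also count origins on trees from fixed sites, all molecules, morphology, and an unconstrained combined search, favoring sister pairs that persist. These checks matter because the approach has had little testing, structural errors stay fixed, and morphology can still affect the unaligned regions.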